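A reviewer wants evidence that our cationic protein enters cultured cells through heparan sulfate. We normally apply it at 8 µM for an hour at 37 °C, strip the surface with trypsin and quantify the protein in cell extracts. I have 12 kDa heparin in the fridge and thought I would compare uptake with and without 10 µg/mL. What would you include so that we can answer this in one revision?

A quick two-condition comparison could lead you to dismiss heparan sulfate wrongly. It assumes that heparin-bound protein stays outside. Yet when there is more protein than long chains can accommodate, large complexes may form and boost internalization severalfold, probably through endocytosis. That extra signal survives trypsin.

Begin with the stoichiometry. Heparin in µg/mL divided by its mass in kDa gives µM chains, so you would have 0.83 µM and a protein-to-chain ratio, R, near ten. Determine the proteins bound per chain, n, by calorimetry, or approximate it as 55 divided by your protein's net charge. For your concentrations, R equals n at 96/n µg/mL.

Your priority is a dose-response curve crossing that value. If n were four, the balance would lie at 24 µg/mL, and 0, 3, 10, 24, 72 and 150 µg/mL would serve. For the reviewer's competition control, use R no greater than n/3, which in that case means at least 72 µg/mL. Do not substitute arithmetic for the curve, since low-dose heparin inhibits in some hands and enhances in others. Decide on replicates once you know the shape.

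Alongside it, collect dynamic light scattering readings without heparin and at a low and a high dose. Avoid filtering or centrifuging what goes onto the cells.

Should any dose enhance, retest it at 4 °C against equally cold cells given only protein. Removing endocytosis should turn the gain into a loss. Also try heparin about 20 sugars long, which should give no particles and no gain.

With particles present and both predictions met, you can ascribe the rise to endocytosed aggregates, while stating that the mechanism is inferred and thinly documented. Make no claim of improved cytosolic access, because extracts contain endosomal protein. Add heparinase-treated or heparan sulfate-deficient cells to answer the reviewer independently. If your protein does not cluster, you may simply see inhibition throughout.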